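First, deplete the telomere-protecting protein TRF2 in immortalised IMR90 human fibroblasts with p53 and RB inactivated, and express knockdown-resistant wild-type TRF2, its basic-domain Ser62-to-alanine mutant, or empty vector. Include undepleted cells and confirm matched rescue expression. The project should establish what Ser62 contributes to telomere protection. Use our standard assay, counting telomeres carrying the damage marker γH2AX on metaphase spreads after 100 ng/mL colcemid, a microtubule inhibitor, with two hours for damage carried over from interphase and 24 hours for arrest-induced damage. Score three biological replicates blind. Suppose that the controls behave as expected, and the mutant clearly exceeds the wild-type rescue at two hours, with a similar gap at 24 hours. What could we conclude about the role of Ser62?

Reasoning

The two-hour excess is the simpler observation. With expression matched and the controls behaving, it shows that the mutant protects telomeres less well. But when did that damage arise? Every scored cell has already entered mitosis, so calling its foci inherited assumes that two hours of arrest is too short to create them. That delay belongs to normal telomeres, and I have altered one of the proteins that protect them. If the substitution shortens it, γH2AX, which forms within minutes, could appear well before harvest.

Does the similar gap at 24 hours settle the matter? Inherited damage would give a constant offset, but so would a vulnerable set of telomeres losing protection early in mitosis. Subtracting one count from the other cannot separate these explanations. They differ in whether the damage exists before mitosis begins.

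I would conclude with fair confidence that the substitution weakens protection, and leave its timing open. I would next score untreated interphase nuclei from every line, confirming that knockdown raises their counts. A mutant excess over wild-type rescue would support inheritance, whereas normal counts would point to accelerated mitotic deprotection.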